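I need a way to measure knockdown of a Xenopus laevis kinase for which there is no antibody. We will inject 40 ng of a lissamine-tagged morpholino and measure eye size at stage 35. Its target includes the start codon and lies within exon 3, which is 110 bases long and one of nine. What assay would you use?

Your oligo's entire site is present before the transcript is mature. A blocker can bind as soon as its site appears, and may upset processing, probably by getting in the machinery's way. Here it could keep exon 3 out of the message. The customary intronless GFP reporter would miss that, leaving you to report a translation block in embryos that might be making a shortened kinase from a later start.

Covering the start codon does not prevent a morpholino from causing an internal exon to be skipped, just as spanning a junction does not prevent one from causing intron retention. Begin with RT-PCR between exons 2 and 4 at 40 ng, alongside control-injected siblings. Look for a product 110 bases short, and for longer ones, using DNase and a control without reverse transcriptase. Sequence new bands and quantify the normal product against a reference transcript. Only then interpret a reporter assay.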